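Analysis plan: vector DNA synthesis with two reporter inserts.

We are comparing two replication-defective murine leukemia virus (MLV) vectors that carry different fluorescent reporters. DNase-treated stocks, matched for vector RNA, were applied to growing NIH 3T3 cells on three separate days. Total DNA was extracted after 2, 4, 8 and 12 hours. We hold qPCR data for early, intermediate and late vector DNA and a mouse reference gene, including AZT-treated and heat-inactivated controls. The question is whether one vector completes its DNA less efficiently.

The standard normalized time course is appropriate. Poor recovery of long MLV DNA can be an artifact when particles are permeabilized with melittin in a cell-free mix, because dNTPs and inositol hexakisphosphate (IP6) support little synthesis there without millimolar ribonucleotides. Our vectors made their DNA in living cells, whose cytoplasm supplies millimolar ATP along with the other nucleotides and IP6. No supplement or additional arm is needed, and we will proceed as follows.

1. We will inspect the standard curve for each amplicon, accepting efficiencies of 90–110%, and confirm that no-template wells are negative or well below the lowest standard.
2. We will convert Cq values to copies and average the technical replicates. Values below the quantification limit will be flagged as such.
3. We will divide vector copies by reference gene copies from the same extract to correct for cell number and DNA recovery.
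4. We will assess plasmid carryover from the heat-inactivated controls and subtract that background. AZT should markedly lower late DNA, confirming that it is newly made. Early DNA may respond less, since short products offer fewer chances for chain termination.
5. We will plot all three products against time for each vector, showing each day's experiment separately.
6. We will calculate the primary outcome, late copies divided by early copies at 8 hours. For each day, we will take the difference between the vectors' log ratios, then report the back-transformed mean with its 95% confidence interval. With only three days, that interval may be wide.
7. We will use the 12-hour samples to help distinguish delayed synthesis from a persistent shortfall.

Similar early DNA with consistently less late DNA will be read as less efficient completion by that vector. A proportional reduction in all three products will point instead toward entry or initiation.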